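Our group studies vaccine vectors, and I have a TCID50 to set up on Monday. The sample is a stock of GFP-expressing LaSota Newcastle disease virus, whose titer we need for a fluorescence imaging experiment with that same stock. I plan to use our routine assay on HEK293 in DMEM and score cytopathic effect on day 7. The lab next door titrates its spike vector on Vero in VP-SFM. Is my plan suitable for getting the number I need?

A hasty answer would wrongly reject your HEK293 titer as too low. That problem arises with spike-expressing LaSota, which reads lower on HEK293 in DMEM than on Vero in VP-SFM, so a reporter cannot validate an assay on its behalf. Your sample, however, is the GFP vector itself. It produces strong cytopathic effect and similar titers in both setups by day 7.

Plate your serial dilutions on HEK293 with the usual uninfected controls, score on day 7, and calculate by Spearman–Kärber. Use that titer for your imaging experiment.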